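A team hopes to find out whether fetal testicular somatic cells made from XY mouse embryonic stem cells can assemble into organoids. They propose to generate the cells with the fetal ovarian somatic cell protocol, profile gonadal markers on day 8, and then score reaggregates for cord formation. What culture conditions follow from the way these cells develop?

Most people would rely on the Y chromosome, perhaps adding FGF9, yet either way the cells become female-like. Reason from their two stages instead. Gonadal identity requires Nr5a1, whose induction requires WNT, so keep 14 μM CHIR99021 for two days after aggregation. Sexual fate comes later and shifts toward male with the WNT inhibitor IWR1, so add 20 μM on day 4. It follows that day 8 Nr5a1-positive cells should show more Amh and less Foxl2 than vehicle controls. These cells have yet to form organoids, so verify that shift first and treat assembly as exploratory.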